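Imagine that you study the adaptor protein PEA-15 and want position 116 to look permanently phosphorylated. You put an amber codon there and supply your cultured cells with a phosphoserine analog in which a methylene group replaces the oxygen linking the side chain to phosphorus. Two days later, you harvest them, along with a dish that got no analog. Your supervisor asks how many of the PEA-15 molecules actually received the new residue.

You can answer with a Phos-tag gel, but where would you look? Most of you will reason that a higher second pKa means weaker binding, predict a band between serine and phosphoserine, and run longer to make room for it. In fact, the analog form can be the slowest of the three by a wide margin. It pulls clear early, and extra time can spread it out until you undercount it or miss it altogether.

So stop early, while serine and phosphoserine still share one band. Try 25 mA for roughly 100 to 120 minutes on an 8% gel, and reduce the time if the analog looks fuzzy or this small protein nears the bottom. Load all three forms, made in E. coli, as markers. We have few examples and no established mechanism, so those markers have the final say.

Now blot the resolving gel from top to bottom. Find the high band that matches your analog marker and is absent from the untreated dish. Its intensity divided by the combined upper and lower intensities is the number your supervisor wants.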